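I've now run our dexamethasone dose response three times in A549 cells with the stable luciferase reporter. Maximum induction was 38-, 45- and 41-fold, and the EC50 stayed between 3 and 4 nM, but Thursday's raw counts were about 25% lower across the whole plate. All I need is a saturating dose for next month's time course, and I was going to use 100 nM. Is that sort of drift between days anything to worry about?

No, that drift is nothing to worry about, and 100 nM is a good choice. Raw counts often move by 25% between days with cell number, reagent age or temperature, and a plate-wide shift cancels out when you calculate fold induction. Your induction and EC50 are both very reproducible. At roughly 30 times the EC50, 100 nM should give about 97% of the maximum response, assuming an ordinary slope.

For the time course, I would set things up this way:

1. Seed all wells together, stagger the dexamethasone additions and harvest together, so that cell density and reading conditions match. A reasonable first series is 0, 1, 2, 4, 6, 8 and 24 hours, in triplicate.
2. Include a matched vehicle control for each time point, with solvent at 0.1% or less, and calculate induction against it.
3. Add the drug as a small volume of warm 10-fold stock in medium, since a full medium change can itself disturb the signal.
4. Keep the serum lot and passage range similar to those in your dose responses, and use one batch of luciferase reagent at room temperature.

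Luciferase protein takes time to accumulate, so expect little signal in the first hour. If you need the timing of the earliest transcriptional response, collect parallel wells for qPCR of GILZ or FKBP5.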